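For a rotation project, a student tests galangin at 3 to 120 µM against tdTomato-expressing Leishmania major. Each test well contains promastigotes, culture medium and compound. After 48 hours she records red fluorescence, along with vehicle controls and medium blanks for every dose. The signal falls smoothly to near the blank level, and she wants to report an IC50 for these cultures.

**1. What would hastily rejecting these readings get wrong?**

It would discard usable data. Flavonol aglycones at tens of micromolar can cause stubborn red background in macrophage cultures, where IC50s require stained amastigote counts. Her wells contain no macrophages.

**2. How should she proceed?**

She should subtract the blanks, calculate 100 × (1 − treated signal/vehicle signal), and fit the IC50 by nonlinear regression as usual.

**3. What does the result cover?**

It describes potency against free promastigotes. It does not validate fluorescence for testing galangin inside host cells.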